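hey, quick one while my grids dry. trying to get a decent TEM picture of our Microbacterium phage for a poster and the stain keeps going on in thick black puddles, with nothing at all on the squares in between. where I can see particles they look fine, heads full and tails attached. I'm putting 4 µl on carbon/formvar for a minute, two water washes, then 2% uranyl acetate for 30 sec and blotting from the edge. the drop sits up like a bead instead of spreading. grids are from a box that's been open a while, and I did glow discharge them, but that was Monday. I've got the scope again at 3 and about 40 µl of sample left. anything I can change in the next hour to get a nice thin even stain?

Glow discharge again right before use. The beading means the carbon has gone hydrophobic since Monday, which gives exactly those puddles and bare squares.

1. Discharge fresh grids carbon side up for 30 to 60 seconds at about 15 to 25 mA, or your unit's usual setting, and use them within 20 minutes.
2. Test a spare with 4 µl of water. It should spread, and if it still beads, check that you're getting a glow and repeat.
3. Meanwhile, spin the uranyl acetate for five minutes at full speed and pipette from the top.
4. Apply 3 µl of phage for a minute and do your two washes, without letting the grid dry between steps.
5. Touch it to one drop of stain, blot, then give it 30 seconds on a second drop.
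6. Blot from the edge until only a faint sheen remains, and air dry for ten minutes.

Make three grids with slightly different blotting times, which still leaves you about 30 µl. If the discharger is unavailable, float grids on 0.01% poly-L-lysine or 1% Alcian blue for a few minutes and rinse well with water before adding sample.

At the scope, look for smooth grey squares at low magnification. Take your current grids too, since the thin edges of those puddles may give you a usable picture.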